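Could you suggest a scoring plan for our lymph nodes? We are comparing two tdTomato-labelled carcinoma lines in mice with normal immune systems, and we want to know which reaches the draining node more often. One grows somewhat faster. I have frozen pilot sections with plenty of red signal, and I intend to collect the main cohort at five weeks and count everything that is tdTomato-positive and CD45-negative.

Your rule would also count follicular dendritic cells, which lack CD45 and accumulate tumour-derived tdTomato even in metastasis-free nodes.

1. Harvest at a common primary size, so faster growth cannot masquerade as greater spread.
2. Stain with IgD to find follicles and CD21/35 to mark these cells.
3. Disregard red signal that follows the CD21/35-bright meshwork. This step matters most.
4. Score blinded, accepting only intact, nucleated, reporter-filled cells without those markers.

The supporting evidence is limited, so try the stains on your pilot sections first and see how much signal survives.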